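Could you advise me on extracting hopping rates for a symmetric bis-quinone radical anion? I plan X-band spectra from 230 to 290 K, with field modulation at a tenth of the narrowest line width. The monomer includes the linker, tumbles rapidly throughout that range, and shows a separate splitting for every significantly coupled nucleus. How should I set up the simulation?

Overmodulation is the usual concern with sharp lines, but yours is too small to matter.

You will be carrying a width from one molecule to another and fixing it, and any error in a fixed input tends to surface in the fitted result. For hopping, this trouble arises when the width conceals couplings. In porphyrin dimers, hopping averages unresolved protons, so simulations using the monomer's apparent width can fail or, probably, overestimate the rate.

Your monomer resolves every significant coupling, however, so its width conceals none for hopping to average. The standard method applies. Fit the monomer's couplings and width at each temperature, and assign them to both sites, with each nucleus coupling only while the electron occupies its site. Keep those values fixed and fit the dimer's rate.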